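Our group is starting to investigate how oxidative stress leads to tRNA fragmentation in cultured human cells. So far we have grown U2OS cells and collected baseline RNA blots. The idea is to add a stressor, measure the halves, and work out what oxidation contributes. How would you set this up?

Most people reach for arsenite, but its cleavage survives the antioxidant N-acetylcysteine (NAC), making it poor evidence for oxidation. Choose a two-hour exposure to 100 µM menadione, whose effect NAC removes. Blot RNA from vehicle-treated and menadione-treated cultures, each with and without 5 mM NAC.

Abundant halves require two things: RNases must separate from their inhibitor, RNH1, and oxidation must shut down the RTCB ligase. Arsenite supplies the separation and peroxide the shutdown, whereas menadione supplies both. Experience elsewhere is uneven, so test for NAC sensitivity in your own cultures.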